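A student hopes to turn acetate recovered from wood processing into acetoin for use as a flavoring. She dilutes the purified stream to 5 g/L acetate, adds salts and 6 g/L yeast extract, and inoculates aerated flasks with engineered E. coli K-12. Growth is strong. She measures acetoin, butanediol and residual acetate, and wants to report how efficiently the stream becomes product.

**1. Do growth and product demonstrate conversion?**

No. The extract could supply almost all the product. She should subtract the summed products of an acetate-free culture, then divide by acetate consumed.

**2. What if almost nothing remains?**

Arithmetic cannot improve conversion. She should switch to defined medium with vitamins and one dose of aspartate, about 0.9 g/L, preferably using a host without ldhA and adhE despite the aeration.

**3. Will that recipe suit K-12?**

It comes from E. coli W, so she must test several aspartate doses, including zero, with and without acetate.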